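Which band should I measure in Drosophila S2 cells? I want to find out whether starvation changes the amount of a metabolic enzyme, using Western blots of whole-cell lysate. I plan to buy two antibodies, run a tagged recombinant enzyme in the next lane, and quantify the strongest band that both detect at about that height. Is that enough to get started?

Knock the enzyme down first, confirm the RNA drop, and blot equal loads of control and depleted lysate with antibodies against unrelated regions. Two antibodies can agree on the wrong band, even near a tagged standard. With mammalian Cfdp1, limited, unquantified evidence puts the protein around 45 kDa and makes the shared 50 kDa signal probably off-target. Whether fly enzymes do this is unknown, but the check applies regardless. Inspect faint bands too, and measure the one that weakens with every antibody while total protein staining stays even. If none weakens, leave it unassigned.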